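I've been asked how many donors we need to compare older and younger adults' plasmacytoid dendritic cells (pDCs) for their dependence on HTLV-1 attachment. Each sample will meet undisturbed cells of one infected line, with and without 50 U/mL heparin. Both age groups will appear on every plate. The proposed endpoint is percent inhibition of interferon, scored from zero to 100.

Batch effects would be most people's worry, but the groups share plates. What stops me is an endpoint that presumes competition for a target enclosed in matrix. An enclosed target may be inaccessible, leaving a multivalent competitor free to tether things instead.

Our virions are in the infected cells' surface biofilm, and heparin probably tethers that to pDCs. Increases would all be scored as zero, so the age groups could look identical however many donors I recruited.

I should plan for heparin to raise contacts and interferon with these intact cells, with no evident shift in transmission. That direction rests on little evidence and gives me no effect size. I'll pilot a titration, recording within-donor log ratios for conjugates at 4–5 hours and, separately, interferon at 20–24 hours. For the attachment question, I'll pilot the envelope's receptor-binding domain as the inhibitor and calculate donor numbers from that arm's variability.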